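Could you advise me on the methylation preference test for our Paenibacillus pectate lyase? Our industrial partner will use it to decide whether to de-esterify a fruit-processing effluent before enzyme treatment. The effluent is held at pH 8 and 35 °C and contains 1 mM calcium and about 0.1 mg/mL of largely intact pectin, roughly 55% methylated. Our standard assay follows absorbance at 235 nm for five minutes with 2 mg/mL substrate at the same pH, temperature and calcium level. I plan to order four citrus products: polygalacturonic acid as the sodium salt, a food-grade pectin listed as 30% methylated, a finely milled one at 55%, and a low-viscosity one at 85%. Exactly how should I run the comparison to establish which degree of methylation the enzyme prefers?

My first thought is to compare the four products in the standard assay, since pH, temperature and total calcium already match the effluent. But 2 mg/mL could saturate the enzyme and hide affinity differences that matter at 0.1 mg/mL.

More substrate might even lower activity, because the enzyme needs calcium and unesterified pectin binds it. For sodium polygalacturonate, 2 g/L divided by 198 g/mol gives about 10 mM carboxylate against 1 mM calcium. Calcium depletion or aggregation could make the best substrate look poor.

I also doubt that these products differ only in methylation. Milling should matter little after dissolution, but low viscosity suggests shorter chains, and food-grade pectin may be amidated or diluted with sugar. Matching galacturonic acid content would correct only the dilution, so I could still mistake a processing difference for a methylation preference.

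I would therefore make the series from one intact, non-amidated, highly methylated pectin. Cold, mild alkali can take portions to about 55%, 30% and near zero, alongside a mock-treated parent. I would neutralize and dialyze them identically, then assay at equal galacturonic acid content, equivalent to 0.1 mg/mL pectin, at pH 8, 35 °C and 1 mM calcium. I would compare initial linear slopes at 235 nm from three independent preparations, subtracting enzyme-free blanks.

The signal should suffice: 0.1 g/L divided by roughly 200 g/mol is 0.5 mM residues, and 2% cleavage gives 0.01 mM product, which multiplied by 4.6 per mM per cm gives 0.046 in a 1 cm cuvette.

Since alkali can also cut chains, I would verify chain size alongside final methylation. Before advising the partner, I would also confirm the gain in actual effluent, with and without their de-esterification step.

I am fairly confident that low or moderate methylation will win, but unsure whether its advantage over 55% will justify pretreatment.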